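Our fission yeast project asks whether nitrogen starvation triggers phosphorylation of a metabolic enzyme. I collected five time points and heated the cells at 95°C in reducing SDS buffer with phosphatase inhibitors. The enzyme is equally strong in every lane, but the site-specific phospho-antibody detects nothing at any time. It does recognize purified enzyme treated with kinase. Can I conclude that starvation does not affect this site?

You cannot conclude that yet, because every time point shares an extraction that could hide the response. Hot SDS lysis can leave a protein detectable while wiping out its phospho-specific signal, even with inhibitors. Your purified control never experienced that treatment.

Divide a starved culture in two and snap-freeze the pellets. Process one your usual way. Disrupt the other with glass beads in cold buffer containing 1% Triton, 50 mM NaF, 5 mM EDTA, and protease inhibitors, chilling between bursts. Mix this lysate with loading buffer, then heat only half for five minutes at 95°C. Blot about 50 µg of all three samples together with both antibodies.

If only bead lysis reveals a band, verify it with phosphatase and a site mutant, then repeat the time course that way. Skip heating if the heated half loses signal. If all three are blank, add phosphorylated enzyme before lysis to check recovery before you enrich.

This effect has little documentation and most phosphoserines withstand brief boiling, so keep your protocol if it performs equally well.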